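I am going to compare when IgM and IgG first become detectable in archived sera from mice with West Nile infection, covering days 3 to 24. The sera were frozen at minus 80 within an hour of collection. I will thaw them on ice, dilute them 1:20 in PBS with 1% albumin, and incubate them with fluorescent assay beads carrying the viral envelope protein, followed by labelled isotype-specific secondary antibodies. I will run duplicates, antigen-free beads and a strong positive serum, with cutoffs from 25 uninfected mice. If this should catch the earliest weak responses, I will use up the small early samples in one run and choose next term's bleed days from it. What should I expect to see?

In mice, we would ordinarily expect IgM at around days four to five and IgG a few days later. Whether the beads show that depends on how weak early sera behave compared with our controls. Storage is little concern, since antibodies keep well at minus 80. Nonspecific sticking should be revealed by the antigen-free beads and uninfected mice. IgG could compete with IgM for envelope protein, but mainly later, when it is abundant, so that should hardly move the first IgM detection.

Prompt freezing and thawing on ice also preserve complement, however, and nothing in our procedure inactivates it. Antibody bound to a bead can recruit C1q and trigger deposition of C4 and C3 fragments, which can obstruct the labelled secondary, although results on this masking differ between laboratories. IgM is particularly effective, since one bound pentamer can start the cascade. At 1:20 we still have 5% serum, and although PBS dilutes the calcium and magnesium needed, it contains no strong chelator, so we cannot assume the activity is gone.

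Our controls would miss this. Uninfected sera and antigen-free beads have almost no specifically bound antibody to mask, so the cutoff stays where it is. The strong positive could lose much of its signal and still pass. An early sample just above the cutoff could instead turn negative, and unequal masking of IgM and IgG would distort the interval between them. Duplicates would agree, and we would carry the delay into next term's bleed days with no early serum left to check it.

We should therefore expect clear later responses, with a real risk that the earliest ones read falsely negative and onset appears late. I think interference is plausible enough to act on, though its size is uncertain. Before committing the early samples, we should compare untreated aliquots with ones heated at 56 degrees for 30 minutes, using plentiful positives diluted in similarly stored uninfected serum until weak. If heating raises specific signal, we should heat everything, including the cutoff sera, for the main run.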